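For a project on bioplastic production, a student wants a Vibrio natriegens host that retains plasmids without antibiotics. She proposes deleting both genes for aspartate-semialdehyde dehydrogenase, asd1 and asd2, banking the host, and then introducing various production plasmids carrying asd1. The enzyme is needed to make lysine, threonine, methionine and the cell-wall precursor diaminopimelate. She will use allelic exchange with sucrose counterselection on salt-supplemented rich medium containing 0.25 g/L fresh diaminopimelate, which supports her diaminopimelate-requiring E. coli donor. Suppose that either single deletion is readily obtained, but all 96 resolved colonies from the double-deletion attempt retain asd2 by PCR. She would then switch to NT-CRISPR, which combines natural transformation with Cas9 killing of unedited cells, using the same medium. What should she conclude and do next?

Zero out of 96 is too lopsided for bad luck if both resolution products survive and arise at comparable rates. Could the homology arms be biased, or the locus hard to edit? The asd2 single deletion was easy, so neither fits, assuming the same construct. Failed sucrose selection fits poorly too, since these colonies resolved. What has changed is that she is removing the last copy.

So consider a cell that has just made that excision. Its remaining enzyme dilutes out, and aspartate semialdehyde runs down. Rich medium should provide lysine, threonine and methionine. Diaminopimelate, though, must cross the inner membrane to reach the cytoplasmic enzymes building wall precursors. The donor's growth shows that the supplement is good and that E. coli imports it. It says nothing about uptake by V. natriegens. As I understand it, E. coli brings it in through cystine transport, which another species needn't do effectively, especially in rich medium.

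I also know that vibrios use aspartate semialdehyde to make ectoine and polyamines such as norspermidine, so another unmet requirement is possible. Either way, the new double mutant would fail to form a colony, leaving only cells that resolved back to intact asd2.

Now put that cell through NT-CRISPR. Cas9 kills its unedited neighbours, but it lands on the same plate with the same deficiency. She would probably recover nothing, or escapers. More diaminopimelate might help, but only if weak uptake is the whole problem. Supplying the enzyme covers all these explanations, and the viable asd2 single mutant shows that asd1 is sufficient.

I think failed nutritional rescue is much likelier than failed editing, although poor uptake specifically remains a hypothesis. She should keep allelic exchange, first introduce asd1 on a counterselectable helper plasmid without the chromosomal flanks, and then delete asd2. Recovering double mutants now would strongly support this reading. She should bank that complemented strain, introduce each asd1 production plasmid, and only then select against the helper and confirm its loss. That gives her antibiotic-free retention without the host ever having to live without the enzyme.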